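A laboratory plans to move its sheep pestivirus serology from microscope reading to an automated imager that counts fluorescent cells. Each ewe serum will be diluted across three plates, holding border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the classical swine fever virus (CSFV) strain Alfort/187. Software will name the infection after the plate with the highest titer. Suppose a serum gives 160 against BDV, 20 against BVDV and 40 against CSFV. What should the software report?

**1. Do these titers establish BDV infection?**

No. Alfort/187 represents only genotype 1. About six weeks after experimental infection with the Italian ovine pestivirus, a CSFV relative, pregnant ewes typically have genotype 1 titers in the tens, generally below their BDV titers. Against genotype 2 strains of subgenotype 2.3, their titers typically reach the thousands. More precise imaging cannot recover a reaction that was never plated.

**2. How should the run change?**

Give every serum a genotype 2 plate, using Diepholz or Catalonia01, however low its Alfort/187 titer. Add the ovine virus if obtainable. Work in a laboratory authorized for live CSFV, dilute to endpoint and export each genotype separately. Flag a suspected CSFV-related infection when the genotype 2 or ovine virus titer stands well above both BDV and BVDV.

**3. If Diepholz then gives 2,560, does the ewe have swine fever?**

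That does not follow, because even the expanded run cannot reliably separate the ovine virus from CSFV. Have the software report "suspected CSFV-related infection," and refer the result to the veterinary authority to exclude CSFV.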